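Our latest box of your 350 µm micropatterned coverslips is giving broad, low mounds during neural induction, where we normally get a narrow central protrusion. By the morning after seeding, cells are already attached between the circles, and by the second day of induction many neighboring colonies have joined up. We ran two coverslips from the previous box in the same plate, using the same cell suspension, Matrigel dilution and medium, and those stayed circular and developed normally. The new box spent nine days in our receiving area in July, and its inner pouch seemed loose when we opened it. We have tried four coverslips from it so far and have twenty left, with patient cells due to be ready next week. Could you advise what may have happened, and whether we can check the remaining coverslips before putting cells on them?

The cell-repellent coating between the circles has most likely failed, letting colonies spread and lose the confinement needed for a narrow protrusion. Your side-by-side controls point clearly to the new box. Heat or moisture entering a poorly sealed pouch could explain it, although a manufacturing fault is also possible. I wouldn't use this box for the patient cells.

For a cell-free check, incubate two or three coverslips and one from the old box with fluorescent BSA or fibrinogen at about 20 to 50 µg/mL for an hour, wash, and image at identical settings. Good coverslips should show crisp circles on a dark background. A more decisive test is to coat as usual, seed spare cells and look between the circles at 24 to 48 hours. Both tests use up the coverslip, and a pass won't guarantee the others. Blocking with Pluronic is unlikely to be a dependable rescue.

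Please request an expedited replacement from a different lot now, including the lot number, storage history and photographs of the pouch and both sets of colonies. Reserve any old coverslips for the patient cells, and store replacements sealed at the labeled temperature on arrival. If there isn't time to test one first, passage or freeze the patient cells and delay seeding.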